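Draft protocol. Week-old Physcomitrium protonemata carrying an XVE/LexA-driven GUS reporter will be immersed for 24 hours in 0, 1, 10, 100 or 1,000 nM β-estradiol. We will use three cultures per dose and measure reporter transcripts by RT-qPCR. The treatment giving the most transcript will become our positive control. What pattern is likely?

Comments. Large dose intervals can conceal closely spaced transitions, as when a moss knockout passes through several stages of rescue below 1 nM. That matters when intermediate states are being mapped. This protocol seeks the strongest expression after a day's immersion, and under those conditions reporter transcripts can keep climbing from 1 nM to about 1 µM. Tenfold steps cover that span well. Expect a rise, possibly levelling off earlier in this line, and proceed as written.

1. Prepare the five treatments with equal solvent.
2. Harvest every culture at 24 hours.
3. Normalize reporter transcripts to a stable reference gene.
4. Adopt the dose with the highest expression.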